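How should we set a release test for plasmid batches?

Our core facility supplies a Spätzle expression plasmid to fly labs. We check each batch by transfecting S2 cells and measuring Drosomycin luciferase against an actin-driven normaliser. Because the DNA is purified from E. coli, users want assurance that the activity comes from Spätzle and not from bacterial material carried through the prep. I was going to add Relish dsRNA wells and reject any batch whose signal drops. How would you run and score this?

Base the rejection rule on Imd or Kenny knockdown instead. In S2 cells, Spätzle itself needs Relish as well as Dorsal to induce the Drosomycin reporter, while the upstream Imd components tested are dispensable. A clean batch could lose most of its activity in your Relish wells and be thrown away. The two factors may cooperate at the promoter, though knockdowns cannot prove that.

Experience varies among labs, so establish the pattern in your own cells first.

1. Using a trusted batch, cotransfect the Spätzle plasmid, reporter and normaliser with dsRNA against GFP, MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 or Kenny. Add GFP dsRNA wells without Spätzle, and read after about 48 hours.
2. Divide reporter by normaliser to get R. Percent activity is 100 × R(knockdown) / R(induced GFP), and the uninduced wells show what complete loss looks like. Expect MyD88, Dorsal and Relish knockdowns to approach that level and the rest to keep most induction. Set your acceptance limits from these measurements.
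3. Confirm that the Imd-side dsRNAs work by showing that they suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. An inactive dsRNA would let any batch through.
4. Test each new batch with GFP, MyD88 and either Imd or Kenny dsRNA, keeping the uninduced wells. Pass it if it induces normally, MyD88 knockdown blocks induction and the Imd-side knockdown spares it.
5. If validated Imd-side dsRNAs reduce the response, hold the batch and investigate unintended Imd stimulation, including carryover from the prep.

A pass means that the measured response depends on Toll signalling and is unlikely to come from upstream Imd activity. It does not certify that the DNA contains no bacterial material. Recalibrate if you change the cell stock, promoter or stimulus, for example to a constitutively active Toll plasmid.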